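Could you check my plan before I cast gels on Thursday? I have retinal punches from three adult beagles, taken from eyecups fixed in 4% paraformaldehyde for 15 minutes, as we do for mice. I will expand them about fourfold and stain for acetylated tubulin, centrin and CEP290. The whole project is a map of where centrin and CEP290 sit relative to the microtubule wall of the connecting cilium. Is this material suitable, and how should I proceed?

A hasty verdict would reject good tissue just because it is briefly fixed dog retina. Fifteen minutes does fall short when canine outer segments must be imaged, since they end up broken and unevenly swollen. That work calls for 3 hours in 4% paraformaldehyde followed by 24 hours in 2%. Your map lies entirely within the connecting cilium, which brief fixation preserves, so use the punches you have.

Anchor the neural retina overnight at 37°C in 2% acrylamide and 1.4% formaldehyde. On Thursday, give it 90 minutes in monomer without initiators, then gel with initiators for 45 minutes on ice and an hour at 37°C. Denature in SDS buffer at 95°C for 90 minutes, expand and stain.

Divide final by initial gel diameter, expecting about 4.2. For the local scale, divide the cilium's acetylated tubulin width by 201 nm, expecting about 3.8. This assumes that the mouse reference width applies to dogs. Confirm that centrin sits inside the axoneme and CEP290 outside, then build your map.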